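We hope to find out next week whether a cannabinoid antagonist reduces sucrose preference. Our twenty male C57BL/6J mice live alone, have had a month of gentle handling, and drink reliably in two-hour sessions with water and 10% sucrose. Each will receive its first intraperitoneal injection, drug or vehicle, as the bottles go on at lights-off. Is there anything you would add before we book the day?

Allow about two more weeks. Even tame mice may drink extra water after an unfamiliar injection, which pulls preference down without reducing sucrose consumption. Record drip-corrected volumes for four uninjected sessions, then inject vehicle right before testing every day until dosing. Alternate days may not remove the response. Book the drug once water intake and preference after injection are back in their earlier ranges, say three days running, although that cutoff is untested. Use those days as baseline, keep your vehicle group, and report both fluids separately.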